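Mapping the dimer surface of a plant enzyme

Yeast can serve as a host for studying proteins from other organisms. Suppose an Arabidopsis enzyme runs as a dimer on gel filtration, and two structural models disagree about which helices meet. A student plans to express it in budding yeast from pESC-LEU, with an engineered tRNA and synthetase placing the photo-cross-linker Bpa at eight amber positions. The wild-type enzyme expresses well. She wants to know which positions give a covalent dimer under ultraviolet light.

Before making any amber mutant, inactivate the leucine tRNA gene in pESC-LEU. This gene, tRNA3-Leu, starts 463 nucleotides upstream of the LEU2 start codon and may be missing from the map. It is reported to reduce Bpa incorporation greatly, so the true dimer surface could give little signal. Good wild-type expression cannot reveal the problem, because that protein needs no Bpa.

Confirm that HpaI and SfoI cut only within the tRNA gene, digest with both, purify the backbone, and religate its blunt ends. Sequence the junction and check that the plasmid still supports growth without leucine. Build all eight mutants from this backbone so that each inherits the repair. Inspect any substitute LEU2 vector for the same gene.

Next, compare full-length enzyme from cultures with and without 0.5 mM Bpa. Substantial protein without Bpa indicates readthrough. Trust negative positions only after a known contact gives a shifted band requiring both Bpa and 365 nm light.

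The evidence for interference is qualitative and limited to this vector. To measure it, express one mutant from both stock and repaired backbones.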